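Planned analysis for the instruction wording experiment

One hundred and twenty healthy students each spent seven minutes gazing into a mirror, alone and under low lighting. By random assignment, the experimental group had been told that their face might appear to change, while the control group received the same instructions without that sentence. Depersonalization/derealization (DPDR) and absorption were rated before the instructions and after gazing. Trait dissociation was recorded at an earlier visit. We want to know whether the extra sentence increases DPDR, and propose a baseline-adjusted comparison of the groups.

Dissociation ratings can rise during a control activity as well as during an induction. This becomes a problem when the control is meant to represent no induction, as when people passively watch a nature video alone in a dim room. Their DPDR can climb and conceal the effect under study, and factual reading appears to be a better comparator.

Here, both groups deliberately received the same mirror exposure, and the question concerns only the added sentence. Neither group stands in for an uninduced state. Gazing without the sentence is therefore the correct control, and the proposed analysis will proceed.

We will regress final DPDR on instruction group, baseline DPDR, and centered trait dissociation. The group coefficient, with its 95% confidence interval, will estimate what the sentence adds. A secondary model will include group × trait, and absorption will be analyzed separately in the same way.

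Such warnings have no consistent benefit, so a difference near zero is plausible. We will use the interval to state how large an effect of wording remains compatible with the data.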